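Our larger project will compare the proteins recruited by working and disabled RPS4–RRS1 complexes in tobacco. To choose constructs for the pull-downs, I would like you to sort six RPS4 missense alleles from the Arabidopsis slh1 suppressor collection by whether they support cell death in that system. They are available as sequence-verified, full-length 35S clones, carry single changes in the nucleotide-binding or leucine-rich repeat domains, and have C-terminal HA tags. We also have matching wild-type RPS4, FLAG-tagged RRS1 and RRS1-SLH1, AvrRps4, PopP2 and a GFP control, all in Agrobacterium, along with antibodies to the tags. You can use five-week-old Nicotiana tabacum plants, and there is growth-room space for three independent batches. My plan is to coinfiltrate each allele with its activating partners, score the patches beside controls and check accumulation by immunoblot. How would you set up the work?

These alleles were recovered because they suppress slh1, so I expect most to lose death with RRS1-SLH1, although strong expression could let a weak allele pass the threshold. They need not all lose responsiveness to the effectors. Sequence errors are already excluded, and the matching wild type will show whether the tags and plants support the assay. An unstable protein could masquerade as a disabled one, but my immunoblots cover that.

What concerns me more is the amount of RPS4 relative to its partner. Overexpressed RPS4 can kill tobacco cells on its own, and RRS1 restrains that activity. If RRS1 runs short, a dead patch could reflect surplus RPS4 and say little about the complex I want to purify. Simply adding strains to a mixture could cause this by diluting the RRS1 strain, making the effector appear responsible. I cannot predict how much this will matter for each mutant, but a GFP-only patch would not reveal it. The informative comparison is the same allele with RRS1 and no effector.

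Competition could also work the other way, because wild-type RRS1 can dampen activation by RRS1-SLH1, so those two belong in separate mixtures. Leaf-to-leaf variation is less troubling, as neighbouring controls and three batches should absorb it.

I will test each allele and wild-type RPS4 with RRS1 plus GFP, RRS1 plus AvrRps4, RRS1 plus PopP2, and RRS1-SLH1 plus GFP. Each receptor strain will stay at a fixed density, starting near OD600 0.3, with GFP equalising the total. If the wild-type pair causes death without an effector, I will lower the RPS4 dose throughout until it is quiet. I will blot both tags before collapse and score over two to five days. Working constructs must give activation-dependent death, while disabled ones must accumulate comparably yet leave the tissue alive across all three batches.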